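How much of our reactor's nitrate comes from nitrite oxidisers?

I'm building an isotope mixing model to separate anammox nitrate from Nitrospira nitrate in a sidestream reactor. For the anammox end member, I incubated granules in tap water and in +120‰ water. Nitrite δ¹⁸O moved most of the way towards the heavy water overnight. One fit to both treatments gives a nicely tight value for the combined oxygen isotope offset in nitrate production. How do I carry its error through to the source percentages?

Check that offset first, because a tight estimate can still be biased. Your nitrite exchanges oxygen quickly with water, and heavy labelling magnifies any exchange your model misses. The offset can absorb that error, which a joint fit hides.

Refit each bottle alone, and add triplicates near +25 and +55‰ to distinguish trend from scatter. Plot all parameters, including the offset, against water δ¹⁸O. Pool only if they are flat. If they drift, use the tap-water estimate provisionally, recalculate your percentages over the whole range, and report that spread as model uncertainty.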